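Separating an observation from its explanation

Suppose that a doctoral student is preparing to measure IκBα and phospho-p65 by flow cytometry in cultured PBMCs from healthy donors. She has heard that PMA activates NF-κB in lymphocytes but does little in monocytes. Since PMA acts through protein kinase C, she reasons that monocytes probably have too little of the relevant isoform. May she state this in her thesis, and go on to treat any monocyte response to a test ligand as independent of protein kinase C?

She may state the pattern, but she may neither assert that explanation nor build on it. After 30 minutes with 50 nM PMA, essentially all T and B cells in such cultures lose IκBα and gain p65 phosphorylation at S529 and S536. Ionomycin is not needed to achieve this. Monocytes in the same tube show no robust response, although they respond strongly to LPS.

The cause of the difference is unresolved. Her isoform proposal is a reasonable hypothesis that would need its own experiments. A weak response at one dose and time does not show that monocytes lack a route from protein kinase C to NF-κB, or that they could never respond to PMA. It therefore cannot reveal which route another ligand takes.

Fortunately, choosing controls requires only the pattern. PMA cannot validate the monocyte gate, and LPS, which does not activate T or B cells at 30 minutes, cannot validate theirs. She needs both, as follows.

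1. Dispense three 200 μL samples per donor, containing vehicle, 50 nM PMA or 100 ng/mL ultrapure LPS.
2. Place them in a 37°C water bath for 30 minutes.
3. Stop each reaction with 2 mL of BD Phosflow Lyse/Fix buffer, allowing 10 minutes at 37°C.
4. Permeabilize on ice for 30 minutes with BD Perm Buffer II, block, and apply the signaling and lineage antibodies.
5. Identify the populations by CD3, CD20 and HLA-DR, and measure each one's change from its own vehicle sample.

On the first run, she should include a PMA plus ionomycin sample for comparison, verify that PMA alone shifts practically all T and B cells, and record the counts in each gate so that any monocyte loss is noticed.

Her thesis should say that monocytes do not respond robustly to PMA under these conditions and that the mechanism remains open. She should drop the inference about test ligands, and adopt PMA alone for T and B cells and LPS for monocytes.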